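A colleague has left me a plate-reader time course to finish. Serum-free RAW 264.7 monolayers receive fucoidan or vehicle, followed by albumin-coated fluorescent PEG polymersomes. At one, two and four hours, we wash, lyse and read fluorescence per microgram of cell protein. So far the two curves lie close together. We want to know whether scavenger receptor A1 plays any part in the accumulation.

I should run bare polymersomes alongside the coated ones, with and without fucoidan, at every harvest. A saturating dose can drive extra uptake of uncoated polymersomes in this line, so our overlapping curves might hide a gain offsetting a blocked route. A lysate records only the total.

I will use washed, serum-free monolayers and titrate fucoidan to saturation on both preparations. After removing the matching cell-only blank and normalizing to protein, I will take R = treated signal / vehicle signal for each time and biological replicate. The formal comparison is the interaction of coating with fucoidan on the logged signals.

If the bare curve shifts upward while the coated one stays put, blockade remains plausible. A downward coated shift would favor albumin recognition, whereas similar upward shifts would not.

The evidence for this gain is slim, and I cannot assume its size is constant over time, so each harvest needs its own reference. I will check viability and surface receptor, then try a blocking antibody before crediting SR-A1.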